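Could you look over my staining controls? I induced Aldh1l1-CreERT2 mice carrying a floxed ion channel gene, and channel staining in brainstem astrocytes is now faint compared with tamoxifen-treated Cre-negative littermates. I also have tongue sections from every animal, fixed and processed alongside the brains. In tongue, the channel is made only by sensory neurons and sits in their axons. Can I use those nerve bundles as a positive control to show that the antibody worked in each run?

Yes, use them. Tongue nerves become a misleading control with this driver when Schwann cells make the floxed protein, because those cells can recombine and lose it. Your tongue signal comes entirely from neurons, so glial deletion should leave it in place.

Include a tongue section in each run with the same antibody dilution and incubation, alongside a section without primary antibody. Confirm clear axonal labeling in both genotypes. Then compare background-subtracted astrocyte intensity with that of the Cre-negative littermates at fixed imaging settings, taking one average from each animal.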